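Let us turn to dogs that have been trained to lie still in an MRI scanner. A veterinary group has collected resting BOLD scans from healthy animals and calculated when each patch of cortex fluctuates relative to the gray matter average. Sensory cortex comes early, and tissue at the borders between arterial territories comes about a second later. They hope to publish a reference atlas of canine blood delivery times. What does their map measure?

Imagine switching on two heaters together. The sluggish one warms up later, although nothing passed between them. Cortex can behave like that. In humans, local hemodynamic responses differ by seconds, whereas arterial arrival differs by only about half a second. So this atlas most likely shows response speed more than delivery.

How would you find out? You throw the switch yourself. Show the dogs a wide reversing checkerboard for 6 seconds, rest them for 24, and repeat. Give each responding voxel the time shift that best correlates it with the activated area's average, dropping correlations that autocorrelated noise could produce. Center this map and the resting one, correlate them where they overlap, and test the Fisher-transformed correlations across dogs. If the same places are late, you have made the pattern without a traveling trigger.

Notice that each network's own signal inherits these delays, so removing the global signal will not erase them. Do run the check, because the human literature is divided, dogs may differ, and arrival probably contributes something too.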